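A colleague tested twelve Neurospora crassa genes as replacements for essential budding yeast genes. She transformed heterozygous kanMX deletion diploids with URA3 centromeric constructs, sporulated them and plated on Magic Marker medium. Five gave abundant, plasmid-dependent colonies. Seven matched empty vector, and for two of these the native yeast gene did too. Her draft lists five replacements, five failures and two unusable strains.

Dissect all seven before circulating the draft. This plating assay can leave about a third of real complementation undetected. The five supposed failures could include partial rescue lost among background colonies, which a vigorous native control cannot exclude. The two strains may also be usable, because native genes that fail on selection plates can rescue in tetrads.

For each construct and its two controls, put twenty tetrads on rich medium and incubate for about a week. Add more until roughly fifteen wild-type spores carry the plasmid. Look for third or fourth survivors, including pinpoint colonies, and replica-plate them. Growth on G418 and without uracil, together with failure on 5-FOA, identifies rescue. If such spores recur, the gene complements, partially so if they are consistently smaller than native-rescued spores.

A failure requires no such spores, a rescuing native control and no surviving empty-vector deletion spores. If either control misbehaves, write "unresolved".

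The one-third figure is tentative and findings elsewhere are mixed, so she should tabulate the two assays separately and check their agreement.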